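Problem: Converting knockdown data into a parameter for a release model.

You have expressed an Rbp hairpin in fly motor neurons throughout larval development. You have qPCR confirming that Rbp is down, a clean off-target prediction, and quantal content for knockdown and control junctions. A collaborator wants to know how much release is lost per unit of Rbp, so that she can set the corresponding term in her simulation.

Hold off on fitting that slope. Rbp RNAi can roughly halve unc-13 mRNA, deplete its protein nearly as much as direct targeting, and lower cac and Rim. Your checks miss this, so the slope could credit Rbp with several losses.

Measure all three partners by qPCR in sorted knockdown and matched control neurons, and confirm decreases by active-zone staining. Treat a partner as preserved only when its confidence interval excludes a meaningful drop. If any falls, model a combined perturbation until restoring it separates the contributions. Evidence for this coupling is narrow, so let your own measurements decide.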